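Something nominally inactive can retain enough activity to erase an experimental contrast.

Plant cells transfected with a light-producing hormone reporter make some luciferase even without hormone. Left overnight, they glow so much that treatment seems to add little, probably because stored enzyme swamps the new.

Bacteria lacking a biotin-making enzyme can be rescued by an overproduced version whose catalytic serine has been replaced. They need only traces of biotin, so feeble activity suffices, and the serine looks unnecessary. Both comparisons fail because the low side is too high.

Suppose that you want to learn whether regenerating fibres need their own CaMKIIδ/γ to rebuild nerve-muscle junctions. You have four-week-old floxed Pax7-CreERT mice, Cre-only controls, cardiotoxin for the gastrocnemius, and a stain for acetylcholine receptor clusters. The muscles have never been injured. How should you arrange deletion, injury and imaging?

This comparison also rests on a presumed zero, and any activity left there will narrow the gap.

| Case | Presumed zero | What remains | False reading |
|---|---|---|---|
| Plant cells | No hormone | Background luciferase | Weak response |
| Bacteria | Mutated serine | Slight catalysis | Serine unneeded |
| Muscle | Deleted genes | Previously made kinase | Junctions don't need CaMKII |

The remedies differ. A shorter rest helps the reporter, and lower expression helps the bacterial test, but muscle must shed an existing stock. Limited evidence shows CaMKII surviving in quiescent satellite cells three months after tamoxifen, so don't count on time alone.

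Give tamoxifen for six days, then weekly until week 8. Injure at that point, which should dilute the kinase through division. At week 16, confirm its absence by western blot of myoblasts from a separate cohort. Then reinjure the same muscle, and image the junctions formed during this second repair.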